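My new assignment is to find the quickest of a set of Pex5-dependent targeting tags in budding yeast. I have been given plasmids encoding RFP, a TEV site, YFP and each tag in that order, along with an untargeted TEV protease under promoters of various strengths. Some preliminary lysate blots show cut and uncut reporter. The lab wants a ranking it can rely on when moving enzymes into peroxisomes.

My first instinct is to equate the cut fraction with k_cut/(k_cut + k_import), but that treats the peroxisome as a refuge. It imports folded proteins along with whatever they are holding, probably including TEV. Cutting could then continue inside, and tags about tenfold apart in import before cleavage could blot alike. I know of no direct proof of that entry, but neither import mutants nor lysis controls would rule it out.

What matters most is to follow the piece that loses the tag. RFP freed in the cytosol is stuck there, while RFP freed after import remains in the organelle. Nearly complete cleavage alongside bright red puncta would tell me that the blots are misleading.

1. I'll fix reporter expression and span about a hundredfold in protease, plus a strain with none.
2. I'll collect confocal images, checking that YFP is punctate everywhere and RFP is punctate without protease. Those puncta alone say little about speed, since slow tags also arrive eventually.
3. I'll select one protease level for all tags at which I can measure both red pools.
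4. Using YFP to mark peroxisomes, I'll subtract background and divide their mean RFP brightness by the cytosolic mean to get B.
5. I'll rank by the fraction imported before cleavage, f = Bv/(Bv + 1 − v), highest first. For the peroxisomal volume fraction I'll use v = 0.0085. The values will be rough, because v shifts with growth conditions and the organelles are barely resolved.
6. For an independent check, I'll tag VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched pex5Δ strains at several expression levels. Better sequestration gives less pigment. This works because VioE's substrate crosses the membrane poorly, whereas many molecules of a few hundred daltons get through.
7. Finally, I'll retest the winner on our own enzymes, since the residues ahead of the signal matter, with basic ones generally helping.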